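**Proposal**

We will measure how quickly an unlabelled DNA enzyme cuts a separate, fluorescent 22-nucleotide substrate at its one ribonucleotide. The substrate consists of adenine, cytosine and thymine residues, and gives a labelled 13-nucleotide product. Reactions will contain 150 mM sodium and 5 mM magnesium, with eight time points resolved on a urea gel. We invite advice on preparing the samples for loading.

**Review**

The rate depends on equating a faster band with a shorter molecule, which fails if an intact form can move equally fast. That happens in selections for self-cleaving DNA, where salt entering the loading buffer lets uncut strands fold and mimic the product.

Those urea-resistant folds, probably quadruplexes, need guanine-rich strands. This substrate has no guanine, and the enzyme, whatever shape it takes, is invisible in a fluorescence scan.

The ordinary preparation is therefore suitable. Stop each aliquot directly in urea loading buffer with excess EDTA, heat and load as usual, and divide product fluorescence by the sum of both bands. No desalting is needed.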